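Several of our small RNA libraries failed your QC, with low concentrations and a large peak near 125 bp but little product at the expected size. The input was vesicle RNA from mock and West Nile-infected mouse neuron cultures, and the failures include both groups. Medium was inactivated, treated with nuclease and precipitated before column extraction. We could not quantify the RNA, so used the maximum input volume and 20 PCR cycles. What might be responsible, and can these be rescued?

The 125 bp peak is almost certainly adapter dimer, as miRNA libraries usually run at about 140 to 150 bp with standard adapters. Libraries with a visible peak there can often be rescued by pooling, cutting that band from a 6% PAGE gel and rechecking. Those with only dimer need remaking, since more PCR will not help.

The likely causes, in order, are:

1. There was too little RNA for the adapter concentration. Start with more medium, dilute the adapters two- to fourfold or as the kit allows, and consider a dimer-suppressing kit.
2. Nuclease reached the vesicle RNA. Detergent or high heat can open vesicles, so how did you inactivate? An hour at 56°C with RNase A present opens West Nile virions to digestion while vesicles generally survive, though some cargo may be lost. With biosafety approval, use that, or digest intact vesicles before validated lysis, which leaves virion RNA. Either way, drain the pellet thoroughly and lyse directly in strong denaturant to stop residual RNase.
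3. Precipitant or column salts inhibited ligation, which maximum input volume worsens. Repurify the RNA and include a dry spin.
4. The column lost small RNAs. Check that you used the protocol retaining RNA below 200 nucleotides.

To distinguish these, run RT-qPCR for let-7a or miR-124 on failed and successful samples, neat and diluted fivefold. A shift well below 2.3 cycles suggests inhibition, while late signals at both dilutions suggest low input. Then compare mock medium with and without inactivation and nuclease, allowing for some loss of RNA outside vesicles. Apply any rescue equally to both groups, and use targeted RT-qPCR if yields stay too low.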